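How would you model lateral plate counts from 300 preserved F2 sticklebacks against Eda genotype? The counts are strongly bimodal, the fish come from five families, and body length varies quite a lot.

I'd start with a linear model, plates ~ genotype + centred length + family, with genotype as a three-level factor to allow dominance. Treat family as fixed, since five is too few to estimate a variance well.

Bimodal counts are fine, because Eda should explain most of that and it's the residuals that matter. Heterozygotes usually vary most, so allow separate variances by genotype, using gls with varIdent in R's nlme. Additive and dominance effects then come from contrasts.

Plot counts against length first. Plates are still being added until roughly 30 mm, so test a genotype by length interaction and rerun without the smaller fish.

If counts remain bimodal within genotypes, use ordinal regression on low, partial and complete morphs, or logistic regression for two classes, with Firth's correction if separation occurs.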